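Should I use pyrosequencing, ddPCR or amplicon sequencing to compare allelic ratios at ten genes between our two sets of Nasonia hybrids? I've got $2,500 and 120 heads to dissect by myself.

I'd use amplicon sequencing. Ten genes in 120 heads means 1,200 measurements before controls, leaving about $2 for each. ddPCR usually costs several dollars per well plus probes, and pyrosequencing is also likely to exceed your budget. Pyrosequencing becomes attractive with a few pooled samples and an instrument next door, while ddPCR is best for confirming one or two genes.

Design 150 to 250 bp amplicons spanning a fixed difference between the parental strains, with no variants under the primers. Amplify DNase-treated, reverse-transcribed RNA in one or two multiplexes with tailed primers for about 20 to 25 cycles, then add dual indexes in about eight more. Aim for 1,000 to 2,000 reads per gene per sample, which a small MiSeq run or shared lane can supply. Get a quote first, allowing roughly $1,000 for sequencing, $600 for primers and indexes, and the rest for RNA work and PCR.

The main risk is the tiny amount of RNA in one head, since deep sequencing cannot rescue a ratio drawn from a few dozen molecules. Assuming these are F1 females from inbred lines, I'd pool five heads, giving 12 independent pools per hybrid set. This also cuts your extractions to 24. Draw each pool from a different mother where possible, and keep heads separate only if genotypes differ or individual variation matters.

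Include hybrid genomic DNA as a 50:50 control, each parent, and controls without reverse transcriptase or template. Keeping amplicons within one exon lets the same primers work on DNA. Pilot on spare heads with qPCR, and run duplicate reverse transcriptions for weakly expressed genes. Compare the sets using DNA-corrected log ratios, with pools as replicates, adjusting for ten tests.

As you're working alone, snap freeze age-matched wasps at the same time of day and remove heads on dry ice later, mixing both sets in each session. Save the bodies for your DNA controls.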